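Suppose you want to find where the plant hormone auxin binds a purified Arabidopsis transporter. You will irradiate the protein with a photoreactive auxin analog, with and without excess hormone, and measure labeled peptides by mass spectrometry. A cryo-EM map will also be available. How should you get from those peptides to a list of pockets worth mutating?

An adduct records where the probe reacted. If probe and hormone compete for one site, the expected labeling relative to vehicle is

R = (1 + P/Kp) / (1 + P/Kp + H/Kh),

where P and H are free probe and hormone concentrations, and Kp and Kh are their dissociation constants. R stays near 1 whenever the probe terms dominate. If both molecules fit together, the equation does not apply. Unchanged labeling therefore cannot exclude hormone binding.

Discarding such adducts can cost a lead. In detergent-solubilized HCN1, excess propofol does not clearly reduce AziPm labeling of helix S6, beside a probable propofol site. Neither mechanism is established there, and the probe might merely stick nearby. Whether your transporter behaves similarly needs checking.

List every reproducible adduct, titrate the probe, and compare 100-fold excess hormone with matched vehicle. Rank first the sites that label at low concentration, plateau and are protected by hormone. Although this ranking has no proven advantage over strict filtering, keep the unprotected sites as unresolved candidates. Mutate those for which the map or functional evidence supports a nearby pocket.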